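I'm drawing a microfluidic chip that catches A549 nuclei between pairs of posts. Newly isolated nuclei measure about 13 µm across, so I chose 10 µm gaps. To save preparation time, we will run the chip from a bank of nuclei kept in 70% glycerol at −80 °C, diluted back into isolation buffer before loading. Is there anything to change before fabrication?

Set the gaps from your banked nuclei. Restoring the buffer may leave them about a quarter narrower and a third shorter than fresh ones. Your provisional width is therefore 13 × 0.74, or about 9.6 µm, small enough to slip through.

That factor has limited support and describes adhered nuclei, while suspended ones may be rounder. Split a preparation and image at least 20 fresh and 20 thawed nuclei in running buffer, repeating at your actual loading delay. Then make the gaps narrower than the small end of the thawed distribution.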